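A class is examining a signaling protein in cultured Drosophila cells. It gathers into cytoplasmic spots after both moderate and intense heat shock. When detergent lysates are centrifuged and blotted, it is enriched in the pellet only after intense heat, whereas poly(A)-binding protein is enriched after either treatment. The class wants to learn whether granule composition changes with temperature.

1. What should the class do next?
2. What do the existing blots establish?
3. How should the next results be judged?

**Answer 1.** Crosslink half of each culture after the stress and before lysis, including an unheated culture. Start with 1% formaldehyde for 1 hour on ice, then quench with 0.1 M glycine and wash. Fractionate these cells and the unfixed halves in the same way. Before blotting, reverse the links in sample buffer for 20 minutes at 95°C.

**Answer 2.** They establish that the association formed in intense heat endures extraction. They cannot establish absence after moderate heat, since a loosely held protein may disperse once cells are opened, even as poly(A)-binding protein sediments. Unequal stability would then be mistaken for unequal recruitment.

**Answer 3.** Calculate pellet signal over supernatant signal, and compare fixed heated cells with fixed unheated cells, and native with native. Spots accompanied by enrichment in the fixed comparison alone point to a labile association, although they do not prove it. The recipe rests on slight evidence from yeast and may need adjusting for fly cells. Verify that a normally soluble cytosolic enzyme stays in the supernatant, and otherwise shorten fixation and check for incomplete lysis.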